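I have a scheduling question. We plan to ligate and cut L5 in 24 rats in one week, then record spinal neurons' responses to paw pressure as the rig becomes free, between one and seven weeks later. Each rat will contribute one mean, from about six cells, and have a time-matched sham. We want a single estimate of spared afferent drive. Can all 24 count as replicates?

Best answer: Pseudoreplication is the standard objection, and one mean per rat disposes of it.

Pooling also assumes that a lesion means the same thing at every age. Where severed fibers can grow back, early and late subjects may have different connections, and averaging more of them won't remove the bias.

Your first rats will receive paw input through spared nerves alone, while your last may have L5 input as well. That would raise the pooled estimate and could resemble progressive sensitization. Shams have no regrowth, so they won't correct it.

Rat L5 can circumvent its ligature through a strand so translucent that people miss it. Sciatic stimulation can activate the root by two weeks, and the paw is reached at three to four, in the middle of your window.

Stagger the operations so that every rat is recorded at the same interval, within the first week. If you need a chronic group, give it its own sample size. In those rats, record before and after re-cutting the stump and all regrowth at the original site, allowing that the loss of spontaneous L5 firing may affect excitability. Verify that sciatic shocks no longer drive the L5 root, and analyze that group separately.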